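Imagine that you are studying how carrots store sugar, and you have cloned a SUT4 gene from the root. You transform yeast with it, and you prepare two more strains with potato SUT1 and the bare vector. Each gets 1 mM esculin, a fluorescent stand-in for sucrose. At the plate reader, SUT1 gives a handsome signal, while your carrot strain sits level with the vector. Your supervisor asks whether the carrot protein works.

Each of those readings comes from two sources, the background and the esculin that a transporter carried in. The transported share depends on occupancy, S divided by Km plus S. With a Km near 1 mM, a protein runs at half speed in your assay. Give it a Km of 8 mM and it manages about a tenth. If its top speed is also low, you see nothing at all above background. Your SUT1 control cannot warn you about that.

So the change to remember is to supply more esculin, beginning at 8 mM. Since your protein is uncharacterized, set up 1, 2 and 4 mM beside it, and make sure everything stays in solution. Give every concentration its own vector control, because background can rise as well. You want a concentration that separates the strains time after time.

Use 25 mM phosphate or citrate at pH 5, and tune the pH only when you have a signal. More acid does not always help. Keep calcium low, as 50 mM calcium chloride is strongly inhibitory.

Now resuspend your cell pellet in 200 microlitres of esculin solution and shake for sixty minutes at 30 °C. Spin at 1,300 × g for five minutes and wash twice with 200 microlitres of buffer. Excite at 367 nanometres, read at 454, divide by OD600, and compare with the matching vector.

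Next, ask whether the uptake is specific. Include 20 mM sucrose during incubation, with glucose and sorbitol in separate wells. Sucrose should inhibit most, but so small an excess will leave plenty of signal. Only then should you move on to mutants or partners.

I should caution you that this recipe rests on little replication with potato SUT4, and other labs' findings are mixed. Your concentration series is how you check it. Extra esculin is unlikely to rescue a protein stuck inside the cell, or one that rejects esculin, as monocot type II transporters do. If you still see background, try radiolabelled sucrose before answering your supervisor.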